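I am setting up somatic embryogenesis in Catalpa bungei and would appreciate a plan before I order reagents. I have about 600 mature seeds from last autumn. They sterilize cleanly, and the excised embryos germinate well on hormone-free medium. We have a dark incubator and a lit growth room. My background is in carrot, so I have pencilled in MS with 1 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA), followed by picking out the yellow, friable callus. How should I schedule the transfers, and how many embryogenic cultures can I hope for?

In mature embryos of this species, embryogenic tissue arises late, from green, compact callus grown with cytokinin dominant. Your carrot medium is likely to give only brown callus that dies on subculture, and picking only friable tissue would discard what you need.

1. Prepare full-strength MS with 1.5 mg/L BA, 0.2 mg/L naphthaleneacetic acid (NAA), 3% sucrose and 0.3% Phytagel at pH 5.6–5.8. Because your seed source is untested, include 1.0 and 2.0 mg/L BA too, with three replicates of about 27 explants per level.

2. Plate whole embryos in darkness at 25°C. When the cotyledons, hypocotyl and plumule emerge, culture them separately on the same medium. Subculture every three weeks.

3. At 20 days, count green, yellow and brown callus separately, since a total would credit dying tissue. A good medium should give green callus on a little over half the explants. If two are close, choose the one with less browning.

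4. Transfer green, compact callus to DKW medium with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, under 16-hour days at about 50 µmol/m²/s. Expect just under half to become yellow-green and compact, and far less if you skimp on NAA.

5. Move that tissue to 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Ordinary MS also serves, but do leave DKW, which is unlikely to give embryogenic tissue at this stage. Look for roughly one piece in six to become embryogenic in 20 days.

Multiply the three stage rates to estimate yield. That suggests about four embryogenic calli per hundred explants, without dividing any callus.

The evidence covers only one genotype, so record your own rates and confirm that the selected tissue produces embryos before committing the remaining seed.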